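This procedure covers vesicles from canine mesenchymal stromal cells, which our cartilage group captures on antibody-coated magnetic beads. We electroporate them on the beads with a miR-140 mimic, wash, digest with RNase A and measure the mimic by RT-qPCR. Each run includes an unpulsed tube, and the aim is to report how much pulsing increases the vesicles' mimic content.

Block the beads before adding mimic, because adsorbed mimic partly survives washing and RNase A and can conceal loading.

1. Incubate the vesicle-coated beads in electroporation buffer with 25 µg/mL poly(A) RNA for 5 minutes at room temperature, to occupy binding sites.
2. Add mimic without removing the carrier, which stem-loop TaqMan assays tolerate.
3. Compare 0, 1 and 3 kV/cm, since the customary 1 kV/cm may load less than 3.
4. Include an unblocked, unpulsed tube to confirm that blocking lowers background, as these starting values come from one vesicle system.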